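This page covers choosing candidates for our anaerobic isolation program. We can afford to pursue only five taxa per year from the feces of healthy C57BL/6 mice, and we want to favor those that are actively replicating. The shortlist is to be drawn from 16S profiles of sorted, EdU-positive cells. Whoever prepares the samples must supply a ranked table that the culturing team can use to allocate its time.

The natural choice is to label cells in their own diluted fecal supernatant, but that gives essentially no positives and therefore no ranking.

1. Mix the supernatant 1:1 with autoclaved, reduced BHI containing hemin, because this restores labeling to nearly the level in broth.
2. Incubate washed cells in it anaerobically with 20 µM EdU for three hours at 37°C. Briefer exposures label more weakly.
3. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green. Gate against clicked no-EdU controls to exclude background.
4. Sort, and sequence the positives, sheath fluid, starting community and whole incubated community, so that contamination and community shifts are visible.
5. Rank taxa by their share of the positives divided by their share of the incubated community, because the positives came from that pool.
6. List unlabeled taxa separately as unresolved, since some bacteria replicate without labeling.

Send the top five to the culturing team, described as replicating in the labeling medium.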